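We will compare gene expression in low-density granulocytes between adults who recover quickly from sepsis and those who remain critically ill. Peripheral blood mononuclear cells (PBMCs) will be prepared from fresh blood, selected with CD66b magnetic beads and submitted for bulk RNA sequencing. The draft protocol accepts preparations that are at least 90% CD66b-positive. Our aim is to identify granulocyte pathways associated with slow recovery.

Acceptance will also require a plot of CD66b against CD14 for every preparation. In sepsis, the beads can capture CD66b-low CD14⁺CD15⁻ monocytic cells alongside CD66b-high CD14⁻CD15⁺ granulocytic cells. Both count toward purity, so the 90% threshold cannot establish granulocyte content.

**Composition.** Before and after selection, we will stain for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. We will gate live singlets, with scatter limits that include monocytes. Fluorescence-minus-one controls will define positivity, and the observed populations will determine the boundary between low and high CD66b. CD15 will be supporting evidence only, because it can separate these subsets poorly in sepsis. Both percentages will be reported per patient.

**Material for sequencing.** Granulocyte-specific conclusions will require sorted CD66b-high CD14⁻ cells, or CD14 depletion before selection followed by repeat staining. Other samples will be described as CD66b⁺ cells enriched from PBMCs, with their measured composition. Any unmeasured sample will be reported as possibly containing both populations.

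**Expression analysis.** Monocytes generally yield more RNA than mature neutrophils. We will estimate their RNA share as fr/(fr + 1 − f), where f is their cell fraction and r is their relative yield per cell. With an assumed fivefold yield, a tenth of the cells would supply over a third of the RNA. We will plot VCAN and CSF1R against f and test whether differences between outcome groups survive adjustment for f.

**Interpretation.** The granulocytic cells resemble polymorphonuclear myeloid-derived suppressor cells (PMN-MDSCs), and the monocytic cells resemble M-MDSCs when HLA-DR is low. We will use these names without qualification only after demonstrating T-cell suppression by the separated subset.

**Limits.** Evidence for this mixture is limited, and its frequency and mechanism are unsettled. We will rely on our own measurements and image double-positive events to check for monocyte–neutrophil aggregates.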